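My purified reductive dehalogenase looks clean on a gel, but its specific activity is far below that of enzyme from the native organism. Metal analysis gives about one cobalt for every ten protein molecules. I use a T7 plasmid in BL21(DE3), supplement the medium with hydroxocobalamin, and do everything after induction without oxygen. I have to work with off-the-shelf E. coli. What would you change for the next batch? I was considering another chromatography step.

Another column is unlikely to help much, since most of your protein lacks its cobalamin. I would change how it is made.

Put the gene behind trc and use DH5α as the production host. This is likely to be your largest gain, potentially severalfold or more in lysate activity. Next, introduce btuCEDFB on pRSFDuet for B12 uptake. You might expect a T7 vector to do nothing in DH5α, but this high-copy helper can bring roughly twice the cobalt and twice the activity.

Add 1 µM hydroxocobalamin when the aerobic culture reaches OD600 0.4–0.6. At 0.8–1.0, cool it, flush with nitrogen, supply iron and cysteine, and give 1 mM IPTG overnight at 15 °C.

Neither benefit is widely tested. Check them by swapping hosts with the plasmids held constant and by substituting empty vector for the helper, scoring product per amount of cells. After anoxic purification, divide each batch's specific activity by its cobalt-to-enzyme molar ratio. Similar corrected values suggest that cobalamin loading accounts for the differences between batches.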